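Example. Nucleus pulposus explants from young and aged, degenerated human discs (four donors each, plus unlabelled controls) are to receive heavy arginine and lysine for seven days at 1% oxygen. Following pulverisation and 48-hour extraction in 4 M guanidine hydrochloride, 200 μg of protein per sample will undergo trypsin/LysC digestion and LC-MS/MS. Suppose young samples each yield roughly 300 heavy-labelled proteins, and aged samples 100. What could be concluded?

A count of heavy-labelled proteins depends on how many clear the detection threshold, so it is worth asking whether old and young tissue give them an equal chance. Aged matrix is more cross-linked and glycated, and will extract and digest less completely. That mostly affects old, unlabelled matrix, however. Proteins made in the past week are largely cellular or not yet heavily cross-linked, and should dissolve well after pulverisation and 48 hours in guanidine. Loading 200 μg corrects for overall yield, and leaving old collagen behind would, if anything, enrich the label.

Equal loading doesn't cancel differences in composition. Degenerate tissue could release more unlabelled matrix fragments and plasma proteins, diluting the heavy peptides or competing with them for instrument time. To lose two thirds of the identifications, this would probably need to be a severalfold effect. Some contribution is plausible, but both extracts are dominated by unlabelled matrix, so I doubt it would explain the whole gap. Your own data can check this: compare total identifications and the heavy-to-light ratios of shared peptides, since both isotopic forms experience the same digestion and ionisation. The unlabelled controls will show the false heavy identification rate.

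The groups may also differ in living cells per amount of tissue. That could account for a substantial part of the gap, but it would be a real reason for the tissue making less protein, and so limits only claims about individual cells.

The reasonable conclusion is that aged, degenerated explants accumulate less detectable newly made protein under these conditions, most likely reflecting reduced synthesis at the tissue level. It doesn't mean that synthesis falls exactly threefold, or that 200 proteins are switched off, as many will simply be below detection. A per-cell claim would need viable cell counts, and these donors cannot separate ageing from degeneration.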